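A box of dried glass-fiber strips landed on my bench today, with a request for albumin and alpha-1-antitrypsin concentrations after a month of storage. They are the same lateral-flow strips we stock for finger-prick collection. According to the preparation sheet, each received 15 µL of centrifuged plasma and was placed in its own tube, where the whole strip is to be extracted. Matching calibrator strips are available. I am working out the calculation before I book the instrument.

Trimming these strips by reflex would throw away part of a known dose and make the results read low. I discard the first 5 mm and keep the next 15 mm when whole blood has separated along a strip, since recovery beside the red cells can be almost twice that farther out. Here, cell-free plasma was applied and everything gets extracted, so there is no red-cell boundary or choice of position. I will extract each strip intact, quantify against the calibrators, and divide the amount by 15 µL.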